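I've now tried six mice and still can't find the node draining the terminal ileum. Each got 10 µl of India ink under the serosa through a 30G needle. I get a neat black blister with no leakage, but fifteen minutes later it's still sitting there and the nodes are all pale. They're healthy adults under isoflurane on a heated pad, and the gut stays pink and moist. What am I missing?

I'd suspect the ink first. A neat blister means your placement is good, but India ink can sit under the gut serosa without entering lymphatics. Work through these in order.

1. Switch to black Chinese calligraphy ink, such as AMI, starting with 10 µl as supplied. It also stays local, but reaches the node within seconds. Both are carbon inks, and the difference may lie in the binder or particle size, so test whichever bottle you buy.

2. Make sure the node is exposed before injecting. Lift the caecum aside and follow the ileocolic vessels to the caecal end of the chain, where fat can hide faint staining. Expect the last node in the small-intestinal string, beside the separate large one that drains the caecum.

3. Look for a dark lymphatic and node within a minute. If nothing shows, slacken the loop, as a stretched mesentery can pinch off flow, and stroke the blister gently with a wet swab to encourage uptake. If it still sits there, try another brand.

If you can't get the new ink yet, the quickest test is 2 µl of 1% Evans blue injected beside the India ink in your next mouse. Watch continuously, because it soon spreads beyond the first node. A blue lymphatic and node within minutes implicates the ink and gives you your likely target. If neither moves, relieve any tension on the mesentery and check that anaesthesia isn't unnecessarily deep.

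If you still can't trace the route, gavage about 200 µl of olive oil one to two hours beforehand, protocol permitting. It turns the lymphatics white, although less strikingly in the ileum than the jejunum.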